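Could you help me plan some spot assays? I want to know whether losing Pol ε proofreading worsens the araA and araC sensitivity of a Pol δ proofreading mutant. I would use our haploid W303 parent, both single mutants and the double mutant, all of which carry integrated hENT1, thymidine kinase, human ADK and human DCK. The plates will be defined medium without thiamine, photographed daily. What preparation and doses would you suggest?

Most people would take those strains from the freezer and plate them as they are, and you should do just that.

The choice of transgenes becomes an issue when someone builds a new panel and wants few foreign genes. Copying a labelling strain then wastes a gene on hENT1, because ADK and DCK sensitise W303 on your medium without it. Your strains already have all four genes, so rebuilding would cost time and bring you no closer to an answer.

Spot threefold dilutions of the four strains and a transgene-free control on DMSO and on each drug at 10 and 20 μM. Photograph them for five days. In your background, expect loss of Pol δ proofreading to sensitise strongly at 10 μM and the Pol ε defect to add to that. The Pol ε defect alone only starts to show near 20 μM. Blot for ADK and DCK so that a difference in expression is not mistaken for a polymerase effect.

Streak out your existing panel, and make the double mutant against the Pol δ single mutant at 10 μM your main comparison.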